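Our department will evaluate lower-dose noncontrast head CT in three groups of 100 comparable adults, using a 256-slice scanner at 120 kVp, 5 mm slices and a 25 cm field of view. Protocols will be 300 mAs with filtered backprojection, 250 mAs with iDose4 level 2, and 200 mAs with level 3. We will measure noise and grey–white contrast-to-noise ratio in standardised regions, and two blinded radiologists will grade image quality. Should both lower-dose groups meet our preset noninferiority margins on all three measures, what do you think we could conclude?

CT noise varies roughly inversely with the square root of dose, so 250 and 200 mAs would add about 10% and 22% more noise, which iDose4 offsets by denoising the projections and images. Strong iterative smoothing can flatter noise measurements while obscuring detail, but levels 2 and 3 are mild and largely preserve edges. Meaningful blurring is unlikely on routine 5 mm brain sections, and would also count against the blinded quality grades.

You could conclude that both protocols give noninferior noise, grey–white contrast-to-noise ratio and perceived quality at about 17% and 33% less dose. That supports 200 mAs with level 3 for routine adult noncontrast head CT on this scanner.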